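Anyone crossing two balanced fly stocks would expect a third of the adults to inherit both chromosomes of interest. With the expression driver 109-30-Gal4 and a lethal sickie allele, essentially none do, because the driver itself disrupts sickie. Material that serves well as a routine tool can have a defect that only a new use reveals.

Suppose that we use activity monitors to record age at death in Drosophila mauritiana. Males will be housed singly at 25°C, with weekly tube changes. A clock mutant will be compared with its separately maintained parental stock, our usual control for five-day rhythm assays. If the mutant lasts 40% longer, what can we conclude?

Like the driver, this control has earned trust at another job, and five-day assays would miss a weakness of old age. Its early deaths could masquerade as mutant longevity. In D. melanogaster, the common and usually symptomless Nora virus probably produces false gains of this size. We should suspect it here, and since infection spreads between vials as an insertion cannot, one check won't suffice. Before crediting the gene:

1. Test aged flies of both stocks by RT-qPCR.
2. Bleach embryos of both (3%, three minutes, two rinses), confirming that this species tolerates it.
3. Rear them on fresh food, without feces from untested flies.
4. Retest the descendants, repeat the comparison, and sample aged siblings from each run for reinfection.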